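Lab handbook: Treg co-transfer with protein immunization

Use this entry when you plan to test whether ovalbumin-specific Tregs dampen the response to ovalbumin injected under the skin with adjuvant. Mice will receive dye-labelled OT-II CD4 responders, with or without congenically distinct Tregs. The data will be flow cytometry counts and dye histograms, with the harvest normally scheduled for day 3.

The usual first choice is to collect only the draining node. Take the spleen too, because in mouse coronavirus encephalitis suppressive Tregs can raise node counts and dye dilution while lowering counts elsewhere. That reversal has not been established for immunization, so start with one harvest day.

1. Collect both organs from mice with and without Tregs. The spleen can expose a deficit that the node hides, and it costs no extra animals.
2. Gate out transferred Tregs. Unlabelled Tregs would otherwise pass for heavily divided responders.
3. Calculate responders per organ as total live cells multiplied by the responder fraction of live cells. Percentages alone shift when other populations expand.
4. Overlay the groups' dye histograms for each organ, since counts alone do not show division.
5. Read the sites together. If both hold fewer, less-divided responders with Tregs, record suppression for that day. If they disagree or show no decrease, add harvests on days 4 and 5 before deciding that the Tregs boost the response or do nothing.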